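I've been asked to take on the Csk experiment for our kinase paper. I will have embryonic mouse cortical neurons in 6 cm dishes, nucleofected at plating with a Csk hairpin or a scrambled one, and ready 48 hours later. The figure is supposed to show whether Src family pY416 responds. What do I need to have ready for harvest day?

I need more than a lysis buffer. Csk knockdown in these cells does very little to overall pY416, so lysates alone would tempt me to write that nothing happens. It does raise the share that comes down with surface proteins. I therefore have to label the surface before I break any cells open.

I'll chill the paired dishes and give them 0.5 mg/mL sulfo-NHS-biotin in PBS for 30 minutes at 4°C. Two rounds of 50 mM glycine in PBS will quench the leftover reagent.

Lysis is where habit could ruin this. Our RIPA contains SDS, which would strip the kinases from the proteins I have just labeled. I'll make 20 mM Tris pH 7.5, 150 mM NaCl and 1% Triton X-100 instead, adding EDTA-free protease and phosphatase inhibitors. The samples get an hour on ice, sonication, and five minutes at 5,000 × g and 4°C.

Before adding beads, I must put some supernatant aside, or I'll have no input to compare against. The rest spends an hour at 4°C with 1% streptavidin-Sepharose slurry, followed by washes in 50 mM Tris, 150 mM NaCl and 2 M urea.

Pull-downs and inputs then go on one membrane for pY416. Labeling, capture and the proportions loaded have to match between dishes, since otherwise my handling could shift the result. For each dish I'll divide pull-down by input, then compare knockdown with scrambled. If both bands rose together the quotient would hide it, so I want the individual values on show too.

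What can I claim from a higher ratio? Perhaps kinase is switched on at the membrane, or perhaps already active kinase binds there more, and this blot can't tell me which. I'll word the legend in terms of the share associated with surface proteins, and plot three panels showing input, pull-down and ratio.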